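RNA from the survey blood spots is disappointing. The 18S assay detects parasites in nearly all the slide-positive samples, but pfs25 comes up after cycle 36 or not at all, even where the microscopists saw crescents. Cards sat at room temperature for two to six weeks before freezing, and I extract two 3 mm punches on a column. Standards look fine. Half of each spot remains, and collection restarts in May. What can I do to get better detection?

My best bet is that the mRNA degraded during those weeks at room temperature, made worse by low input. Two punches hold only about 6 µl of blood. The 18S result is less reassuring than it looks, because that target is far more abundant and the assay may also detect DNA.

For the remaining spots, try these on a few crescent-positive samples first:

- Use the whole half spot. Cut it finely, shake it in guanidinium lysis buffer for about 30 minutes, and spin the liquid out of the paper before loading the column.
- Get more RNA into the reaction. Add carrier RNA, elute in 15 to 20 µl, and run one-step RT-qPCR in duplicate or triplicate, ideally with an amplicon around 100 bases or shorter to tolerate fragmentation.
- Include a no-RT control. Since pfs25 has no introns, your late signals could be genomic DNA. If that control amplifies, treat with DNase.

Your standards probably bypass extraction, so to locate the loss, spike cultured mature gametocytes into blood and compare equal volumes as liquid, freshly dried spots and spots stored for two to six weeks. Poor fresh spots implicate extraction, while a decline with age implicates storage. Also spike control RNA into a survey extract and into water. A delay in the extract means inhibition, which dilution or another cleanup should help.

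For May, I'd put 50 to 100 µl of finger-prick blood straight into five volumes of RNAprotect Cell Reagent, keep it cool and freeze it the same day, ideally at -80°C. If cards are unavoidable, dry them fully, seal them with desiccant and a humidity indicator, and freeze within a few days. Let the bags warm before opening to avoid condensation.

If the old spots still fail, report confirmed positives as a minimum prevalence and use microscopy for density, since a negative from these cards can't exclude gametocytes.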